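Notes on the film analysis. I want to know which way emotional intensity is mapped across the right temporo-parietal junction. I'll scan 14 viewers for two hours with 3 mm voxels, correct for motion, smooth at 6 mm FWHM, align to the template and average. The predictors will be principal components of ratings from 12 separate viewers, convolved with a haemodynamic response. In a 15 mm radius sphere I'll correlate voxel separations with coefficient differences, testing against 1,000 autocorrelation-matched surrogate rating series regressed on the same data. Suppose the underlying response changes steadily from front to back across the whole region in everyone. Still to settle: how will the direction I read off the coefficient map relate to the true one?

Smoothing replaces each voxel with a symmetric local average, which leaves a steady slope pointing the same way. A 6 mm kernel is small beside a 30 mm sphere, so any mixing with neighbouring regions mainly affects the rim. Averaging aligned viewers preserves a gradient they all share, and regression carries it into the coefficients. The distance correlation tests for spatial order, while the direction comes from the map itself.

The direction I read should therefore match the true front-to-back axis, give or take noise. With the component signed so that higher scores mean greater intensity, the map will also show correctly which end responds more positively.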